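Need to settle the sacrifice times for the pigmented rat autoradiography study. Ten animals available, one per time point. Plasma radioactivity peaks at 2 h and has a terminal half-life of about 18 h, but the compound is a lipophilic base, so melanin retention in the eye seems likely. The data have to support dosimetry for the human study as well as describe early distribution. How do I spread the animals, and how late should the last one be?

I'd use 0.5, 2, 8, 24 and 72 hours, then 7, 14, 21, 35 and 70 days.

The first four cover absorption, peak and early distribution. By 7 days, plasma will have gone through about nine half-lives, so the last five animals define retention in the uveal tract and pigmented skin. That spread matters because the tail can dominate the eye's radiation dose, and each point rests on one rat.

Many studies stop at 35 days, which is often enough for dosimetry, but a lipophilic base can leave melanin with a half-life of weeks or longer. Write the last time point flexibly into the protocol and read the sections through day 35 promptly. If the eye is clearly declining, take the last rat at 56 to 70 days. If it is nearly flat, extend to about 90. You don't need to reach undetectable levels, just a defensible slope or, failing that, a conservative assumption about retention.

Collect blood and plasma at every sacrifice, and quantify pigmented and unpigmented skin separately. Record body weights too, since growth dilutes late concentrations. Have your dosimetrist review the schedule before dosing, including whether they want whole-eye or uveal values, and make sure you have excretion data, because the gut often receives one of the highest doses.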